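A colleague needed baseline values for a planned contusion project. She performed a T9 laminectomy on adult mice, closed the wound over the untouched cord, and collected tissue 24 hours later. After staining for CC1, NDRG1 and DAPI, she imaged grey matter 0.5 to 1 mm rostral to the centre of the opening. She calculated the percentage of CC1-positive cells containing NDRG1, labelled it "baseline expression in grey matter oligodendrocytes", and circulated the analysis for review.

Her identification of the cells is sound. CC1 becomes doubtful in grey matter near an acute contusion, where neurons can acquire the label by the next day and make a neuronal protein seem oligodendroglial. Her region and time point match that situation, but her animals received only a laminectomy. These are sham cords, and CC1 remains usable in sham grey matter. She does not need to restain them.

The review can therefore follow the routine steps.

1. Confirm that sections were sampled at the same spacing in all animals and that the outlines exclude white matter.
2. Check that acquisition settings were constant and that the NDRG1 threshold was fixed against a negative control.
3. Verify that cells were selected by CC1 signal around a DAPI-stained nucleus, with the NDRG1 channel hidden, and that each was counted once.
4. Inspect a sample of double-positive cells to ensure that NDRG1 lies within the selected cell body.
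5. Recalculate each animal's value as 100 times its double-positive count divided by its total CC1-positive count.
6. Present the individual values with their mean and spread, giving the number of mice as the sample size.

If these points are in order, the figure can stand with the label she gave it. Its legend should state the operation, the collection time and the region, so that readers know what the baseline represents.

This approval covers the present tissue. When she moves on to contused animals, good performance in these shams will not validate CC1 in injured grey matter. That later comparison should include NeuN to reveal labelled neurons and require nuclear SOX10 alongside CC1 to confirm oligodendrocytes.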